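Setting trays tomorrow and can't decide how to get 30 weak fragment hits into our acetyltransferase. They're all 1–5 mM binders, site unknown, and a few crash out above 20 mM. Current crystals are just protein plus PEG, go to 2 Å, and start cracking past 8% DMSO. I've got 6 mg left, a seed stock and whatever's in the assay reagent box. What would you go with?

I'd grow seeded crystals with CoA from the assay box and soak the fragments into those. Cofactor often orders an acetyltransferase's substrate pocket, and your hits may need it if they came from the assay. Even at 2 Å, loops left mobile without it may give misleading density that obscures weak binders. Acetyl-CoA matches the assay better, so try some too, although it can hydrolyse or acetylate nucleophilic fragments. Keep a third of the drops apo for fragments that bind the cofactor site.

Incubate protein with 2 to 5 mM cofactor for 30 minutes on ice, then screen around your PEG condition, going slightly lower, with seeds diluted 1:100 to 1:10,000. At 10 mg/mL and 200 nL protein per drop, 96 drops use about 0.2 mg plus dead volume, so you can keep at least 4 mg back.

Soak fragments singly at 20 to 25 mM and 5% DMSO from 500 mM stocks, using 10 to 15 mM for the poorly soluble ones. If those affinities hold in the crystal, 20 mM gives roughly 80 to 95% occupancy. Keep cofactor in the soak and cryoprotectant, and add fragment to the latter too, because weak binders wash out quickly.

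Pilot five hits in both crystal types for one hour and overnight, with DMSO blanks, before committing the rest. Compare the blanks to see whether cofactor really orders your loops. Save fragment co-crystallisation for hits that crack crystals or stay blank in both.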